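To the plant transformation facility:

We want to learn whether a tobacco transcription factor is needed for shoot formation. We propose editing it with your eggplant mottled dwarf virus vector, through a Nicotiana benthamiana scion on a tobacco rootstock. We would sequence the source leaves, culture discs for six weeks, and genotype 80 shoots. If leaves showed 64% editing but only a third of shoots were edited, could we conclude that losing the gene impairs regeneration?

Reply: Your test reads depletion across a growth step as the effect of a mutation. That inference is unsafe whenever mutant cells also carry the agent that made them, because a cost of the agent would deplete them just as a cost of the mutation would.

Here the edited cells are largely the infected ones. With this vector, the fraction of edited tobacco regenerants is ordinarily only about half the leaf frequency, apparently because regeneration favours uninfected cells. A fall from 64% to a third is therefore what we would expect for a gene with no role in shoot formation. You would risk assigning it a function that it lacks.

Add a guide against a locus unrelated to regeneration, and process it alongside yours, using leaves with similar editing. Genotype every target copy. If your gene matters, complete knockouts should be depleted clearly more than they are with the control.

Keep your graft arrangement for both guides. Inoculating the N. benthamiana scion after seven days of healing gives tobacco rootstocks about threefold more editing than tobacco scions receive, probably through wider infection, and you will need those numbers. Plan on roughly 25 edited control shoots per 80, and judge your gene against the control's measured yield.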